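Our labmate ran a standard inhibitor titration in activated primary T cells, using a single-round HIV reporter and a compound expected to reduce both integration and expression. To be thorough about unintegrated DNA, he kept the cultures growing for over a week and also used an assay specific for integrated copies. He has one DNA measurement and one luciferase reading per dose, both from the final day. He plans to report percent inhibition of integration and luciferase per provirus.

His assay excludes unintegrated DNA, but it cannot tell him how many proviruses were lost before harvest. Reporter-positive cells appear to be outcompeted as primary T cells divide, while carriers of silent proviruses remain. The untreated denominator therefore shrinks most, and inhibition can look small, absent or reversed. His luciferase per provirus would describe only the survivors.

He should repeat the titration, with raltegravir alongside at matched IC50 multiples, and collect cells near days 3 and 7. Both harvests need nested Alu-LTR qPCR normalized to a single-copy gene. Inhibition is one minus the treated-to-vehicle copy ratio on day 3. Relative expression per provirus is that day's protein-normalized luciferase, as a fraction of vehicle, divided by the same ratio.

Next, he should divide day 7 copies by day 3 copies within each dose. Similar values would support a late harvest, whereas values increasing with dose would show that it understates inhibition. Few donors underlie this advice, and day 3 is not proven unbiased, so adjacent days are worth adding if precision matters.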